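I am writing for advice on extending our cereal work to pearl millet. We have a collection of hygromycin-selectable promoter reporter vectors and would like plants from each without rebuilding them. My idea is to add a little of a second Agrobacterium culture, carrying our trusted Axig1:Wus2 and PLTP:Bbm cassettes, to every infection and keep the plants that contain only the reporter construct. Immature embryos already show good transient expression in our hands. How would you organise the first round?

Begin by obtaining a morphogene vector with PLTP driving Wus2 as well as Bbm. Your trusted cassette works when the regenerating cell expresses Wus2 itself. Reporter-only cells will have to borrow that stimulus from surrounding cells, and Axig1 is probably too weak to provide it. You could see excellent delivery throughout the collection and recover nothing.

Pilot one reporter before committing the rest. Suspend each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, and combine nine volumes of reporter culture with one of morphogene culture. Include each alone as a control, and establish a hygromycin dose that stops untransformed millet.

This advice comes from sorghum and maize, and the promoter's role is probable rather than settled. Check it in millet by including your Axig1 vector under the same selection.

Judge the pilot by independent, reporter-positive, morphogene-free events per embryo, using PCR and junction analysis. For each remaining construct, divide the events you want by that rate and allow about twice as many embryos.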